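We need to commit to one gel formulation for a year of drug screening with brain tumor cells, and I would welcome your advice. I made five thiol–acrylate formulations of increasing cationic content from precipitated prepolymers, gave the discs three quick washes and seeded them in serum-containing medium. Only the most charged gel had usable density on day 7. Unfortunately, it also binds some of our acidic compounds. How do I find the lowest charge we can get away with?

Hold off on a finer charge series, because the answer could be zero. Quick washes can leave gels inhospitable even when the prepolymers were clean. Leachable residues are the likely cause, and high charge can compensate, so your titration might only locate the charge needed to overcome them.

Recast all five formulations, including an uncharged one if it is missing. Dialyze some cured discs of each in plenty of water for several days with daily changes, then give them an hour in 70% ethanol. Prepare rinse-only and ethanol-only discs for the same seeding day. Wash all three times in sterile PBS and equilibrate in medium for an hour at 37°C.

On days 3 and 7, calculate each gel's live density relative to neutral within each treatment. Lengthen dialysis until neutral counts stop rising. Weakly charged gels may gain severalfold, although support for this comes from a narrow range of conditions.

Choose the lowest charge that gives adequate density and spreading after dialysis. Confirm its stiffness and swelling, and write the dialysis time into your production protocol.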